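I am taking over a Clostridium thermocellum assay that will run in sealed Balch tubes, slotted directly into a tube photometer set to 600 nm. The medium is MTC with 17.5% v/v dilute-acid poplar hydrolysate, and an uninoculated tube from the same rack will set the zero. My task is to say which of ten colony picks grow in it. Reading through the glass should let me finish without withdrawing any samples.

Reading through glass still adds dissolved color to cell scattering. This organism can pale this medium until it reads below the uninoculated tube, so a pick could grow without moving my display upward. The basis is negative readings and noticed fading, with the color itself unmeasured, but I should plan on drawing samples.

Tubes that climb strongly need only the usual zero. For flat tubes, I will withdraw culture and blank anaerobically, spin them, and promptly compare the supernatants against water. A clearly negative tube already tells me that the zero is wrong for it.

For negative or paler tubes, I will try subtracting their own supernatant readings, which is sound photometry although untested in this system. That needs a baseline, so I will sample from inoculation onward, keeping air out. I will read each whole sample against water, spin it clear, and promptly reread it in the same cuvette, since tube and cuvette path lengths differ. The blank gets identical handling. Precipitate would pass for cells, so apparent or borderline gains get a microscope count.

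I will list as growers the strong climbers and every pick with a count-confirmed gain.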